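Give PNA–DNA displacement probes a ten-base toehold for DNA inputs

When a DNA input binds a PNA overhang (the toehold) and displaces DNA from a PNA–DNA duplex at 37°C, six toehold bases do not give full speed. The rate climbs roughly exponentially, by up to a hundredfold from two to ten bases, with no plateau. Even at ten bases, the rate constant only approaches 10⁵ M⁻¹s⁻¹, the low end of the usual all-DNA range. This is known for one family of unstructured sequences. Be alert whenever you design a PNA probe or logic gate using all-DNA rules from room temperature, where rates level off near six bases. Borrowing those rules gives away speed and risks reading an unfinished reaction as a weak signal.

The likely explanation is partly the cost of breaking strong PNA–DNA pairs and partly the higher temperature. Alternatively, this particular toehold could simply bind weakly at 37°C, with PNA contributing little to the slowness.

When speed matters with a DNA input, use a ten-base toehold. If the construct must be shorter, trim the duplex, where removing four base pairs barely changes the rate. Make the displaced strand from natural D-DNA unless you need mirror-image L-DNA. Natural inputs displace L-DNA more slowly, by over tenfold with a six-base toehold, partly because the toehold binds more weakly.

With the PNA–DNA duplex in large excess, 90% of the input reacts in 2.3/(kC), where k is the rate constant and C is the concentration of that duplex, not of any downstream reporter. At 50 nM, that is about 8 minutes for 10⁵ M⁻¹s⁻¹, or 26 minutes for 3 × 10⁴ M⁻¹s⁻¹. Treat these as starting estimates for ten bases and D-DNA, and follow your first reactions for at least an hour.

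These rates do not hold for RNA inputs, which react up to about a hundredfold faster. With RNA, ten bases are still fast, but six can beat eight, possibly because of input folding. Nor do the rates hold with mismatches in or beside the toehold, which can slow the reaction a hundredfold or more.

Other sequences, buffers and temperatures may give different rates, as may toeholds beyond ten bases, so time your own probe. Under your working conditions, run excess duplex with your real input type, pairing with six, eight and ten toehold bases, alongside a no-input control, until each signal levels off. Keep ten bases unless a shorter toehold is at least as fast, and set your reading window from the time to 90% of the final signal.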